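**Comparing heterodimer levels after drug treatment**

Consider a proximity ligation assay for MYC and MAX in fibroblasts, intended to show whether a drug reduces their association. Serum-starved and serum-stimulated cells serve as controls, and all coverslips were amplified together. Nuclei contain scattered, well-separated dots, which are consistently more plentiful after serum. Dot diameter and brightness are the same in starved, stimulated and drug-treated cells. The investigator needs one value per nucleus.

Count the dots in each nucleus and use that as the primary readout. Counting becomes unreliable when a stimulus gathers proteins into clusters, as store depletion does with STIM1 and Orai1, because dots may then enlarge without increasing in number. In such work, count, area and intensity must be compared in controls before one is chosen. Here the dots are sparse, their size is constant, and their number already follows the control stimulus.

Outline nuclei from the DNA stain and subtract background. Apply a single threshold derived from the single-antibody controls, exclude specks of noise with a minimum size, and count the remaining objects with Analyze Particles in Fiji. Calculate the serum response with and without drug, then compare those responses across independent experiments. Report the result as a relative measure of proximity, since the assay does not detect every dimer.

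Experience of how counts respond is mixed among laboratories, so include the starved and stimulated controls in every run and confirm that they still separate.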